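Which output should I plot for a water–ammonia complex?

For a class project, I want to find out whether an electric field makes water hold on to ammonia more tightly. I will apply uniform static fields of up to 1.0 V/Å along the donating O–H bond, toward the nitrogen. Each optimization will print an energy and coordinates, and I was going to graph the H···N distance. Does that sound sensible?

Distance alone could mislead you. Water dimers and linear hydrogen fluoride dimers bind more tightly past about 0.5 V/Å while barely changing length. That pattern isn't established for your complex, so get the strength directly.

At each field, optimize the complex, lone water and lone ammonia, aligning each lone molecule's dipole with the field. Calculate D(F) = E_water(F) + E_ammonia(F) − E_complex(F). All three need the same field, or the molecules' individual stabilization gets counted as binding. Graph D, and wherever it rises, report tighter binding, whatever the distance does.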